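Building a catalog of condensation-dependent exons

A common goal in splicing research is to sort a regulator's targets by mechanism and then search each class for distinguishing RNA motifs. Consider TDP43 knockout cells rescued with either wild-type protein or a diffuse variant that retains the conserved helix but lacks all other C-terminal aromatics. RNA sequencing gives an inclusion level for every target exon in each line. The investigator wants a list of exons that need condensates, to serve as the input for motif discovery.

The aromatic residues of TDP43 do different jobs. Phenylalanines drive condensation, whereas the two tryptophans flanking the helix support skipping and are dispensable for droplets. A variant lacking both types can therefore fill the catalog with exons that merely need tryptophans, despite its intact helix.

Use the smallest sufficient change: convert only the disordered segments' phenylalanines to serine, verify loss of condensation, and sequence at matched expression alongside a tryptophan-only variant. Exclude every exon that the phenylalanine variant rescues. Expect a short list, and treat its members only as candidates, because failure alone is ambiguous.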